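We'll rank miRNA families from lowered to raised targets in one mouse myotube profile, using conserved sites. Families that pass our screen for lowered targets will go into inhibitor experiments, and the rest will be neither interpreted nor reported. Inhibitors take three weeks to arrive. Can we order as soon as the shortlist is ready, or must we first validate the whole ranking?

A ranking built on an effect may lose its meaning where the agent becomes too sparse to act. That probably explains why, within a profile, miRNAs with raised targets aren't detectably rarer than those with unshifted targets. The long, GC-poor UTRs of raised sets may also contribute.

Your list may well behave that way, but it would mislead you only if a decision rested on raised versus unshifted. You discard both, so shuffling them wouldn't change a single purchase.

Order when the shortlist is ready. As usual, take families supported by at least two of three methods: a one-sided Wilcoxon test at p < 0.1, a one-sided Welch test at the same cutoff, and a similar number of top ranked ratios. Schedule the cultures for three weeks later.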